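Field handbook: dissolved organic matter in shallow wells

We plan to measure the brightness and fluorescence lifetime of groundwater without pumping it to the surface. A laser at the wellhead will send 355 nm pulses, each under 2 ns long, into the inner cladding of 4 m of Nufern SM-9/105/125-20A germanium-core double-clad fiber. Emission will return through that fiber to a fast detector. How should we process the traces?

1. Record pure water and your faintest groundwater at working power in every channel. This fiber's own glow passes the emission filters but precedes sample light in a 1.6 m probe, and should do so at 4 m.
2. Check that the blank stays unsaturated and dies away before the groundwater pulse rises, since gating requires that gap.
3. If it does, discard everything before the valley, because early light inflates brightness and shortens lifetime.
4. Report the later pulse's area as brightness, and its mean arrival time minus the instrument response's, transit included, as lifetime.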